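A silent enzyme is easily mistaken for a broken one. Yet certain enzymes that activate amino acids give nothing in the standard isotope exchange test while working well. That test needs the reaction to run in reverse, which they probably scarcely do.

Toxicologists face something similar with kidney cells grown in chips. A compound can kill the cells without raising KIM-1, an injury protein measured in the outflow, possibly because it hinders the protein's release. Both tests ask for something beyond the activity being sought.

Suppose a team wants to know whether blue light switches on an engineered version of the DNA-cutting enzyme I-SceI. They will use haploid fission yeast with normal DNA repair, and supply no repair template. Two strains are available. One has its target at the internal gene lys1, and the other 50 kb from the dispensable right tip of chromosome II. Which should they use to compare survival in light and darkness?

This test also has a hidden demand. Just as those signals need reversal or release, this one needs a broken chromosome to prove fatal.

Near that tip, it seldom does. The cell abandons the fragment and erodes about 19 kb more, reaching a repeated sequence that recombines with a copy elsewhere to provide a new end. Almost every cell lives, so a working switch would be written off.

The team should choose lys1, where essential genes lie on both sides and persistent cutting blocks growth. They should divide colony counts in light by those in darkness, then normalise to a strain without a target to allow for harm from illumination. The other strain becomes useful only with a different readout, such as loss of a marker gene placed beyond the cut.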